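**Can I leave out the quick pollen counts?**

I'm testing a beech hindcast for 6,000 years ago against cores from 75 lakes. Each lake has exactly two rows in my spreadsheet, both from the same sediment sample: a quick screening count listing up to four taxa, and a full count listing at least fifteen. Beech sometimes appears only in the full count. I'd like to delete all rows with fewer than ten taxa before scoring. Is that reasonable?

**Best answer**

Yes, delete them. A richness cutoff causes trouble when it changes which places get tested. If the poor sites lie mainly in predicted-unsuitable country, removing them takes away easy true negatives, and specificity, TSS and AUC can go down despite the cleaner records.

In your spreadsheet, every lake keeps its full count. You will test the same 75 places at the same age, with exactly the same predictions. All you lose is a weaker duplicate that sometimes misses beech, and you also avoid counting each lake twice.

Fix the suitability threshold using modern data, apply your usual pollen criterion for beech presence, and score one full count per lake. Sensitivity is true positives divided by all observed presences. Specificity is true negatives divided by all observed absences. Add them and subtract one for TSS, and calculate AUC from the continuous predictions. Report how many lakes fall in each class. Even a full count can miss a tree that grew nearby, but these are the best absences you have.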